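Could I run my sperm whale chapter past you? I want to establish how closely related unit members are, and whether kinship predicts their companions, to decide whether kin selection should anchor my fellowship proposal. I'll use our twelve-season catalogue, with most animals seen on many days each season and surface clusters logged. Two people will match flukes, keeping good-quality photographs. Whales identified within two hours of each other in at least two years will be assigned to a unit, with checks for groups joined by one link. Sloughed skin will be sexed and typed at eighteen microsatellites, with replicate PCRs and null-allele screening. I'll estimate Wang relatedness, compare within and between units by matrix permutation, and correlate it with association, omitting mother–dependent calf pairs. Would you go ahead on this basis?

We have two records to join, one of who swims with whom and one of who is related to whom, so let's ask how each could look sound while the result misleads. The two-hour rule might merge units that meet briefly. Requiring two years screens out one-off meetings, but what if relationships change during the twelve seasons? The rule only ever adds links. Two units that begin keeping company late in the record, or two matrilines that meet regularly but often live apart, become one unit throughout. Unless they are close kin, that dilutes within-unit relatedness, and it can strengthen the correlation between kinship and association simply because each family spends more time with itself. Those are the two results on which your fellowship would rest.

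Would any planned control warn us? The single-link check finds groups joined through one pair, whereas groups that travel together are joined through many. Good photographs and replicate PCRs confirm identities and genotypes, which would all be correct. Matrix permutation takes the unit labels as given, and omitting dependent calves leaves the adult families lumped. Even a network pooled over all seasons could average early separation with later closeness. None of these looks at time.

Your many sightings per season let us do so. I would first calculate half-weight indices from surface clusters for each provisional unit and year, using daily periods, and inspect divisions with modularity above roughly 0.3. A sustained rise in days together marks a merger, so we keep the original units separate, while fluctuating subsets remain labelled parts of one unit. We then repeat the kinship tests pooled and split, and build the proposal on what survives both.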